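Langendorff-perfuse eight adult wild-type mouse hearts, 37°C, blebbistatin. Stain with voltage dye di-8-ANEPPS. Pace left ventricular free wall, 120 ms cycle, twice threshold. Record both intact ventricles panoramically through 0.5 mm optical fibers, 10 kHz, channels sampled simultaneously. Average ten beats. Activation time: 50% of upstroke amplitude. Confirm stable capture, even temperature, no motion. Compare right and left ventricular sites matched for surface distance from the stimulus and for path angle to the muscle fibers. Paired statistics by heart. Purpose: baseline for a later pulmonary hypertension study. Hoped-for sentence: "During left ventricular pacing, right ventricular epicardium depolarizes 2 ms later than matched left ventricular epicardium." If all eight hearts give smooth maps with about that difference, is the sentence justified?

The claim rests on 2 ms, which simultaneous sampling at 10 kHz resolves easily. Stable capture justifies averaging, and temperature, motion, distance and fiber angle are covered. Blebbistatin and the dye could affect conduction, but both ventricles share that exposure, as will the later study's hearts. Stimulation at twice threshold should directly excite only nearby tissue.

The dye, however, stains more than the epicardium when perfused, and light travels beneath the surface. Each fiber therefore collects fluorescence from a depth of several hundred micrometers, with weaker contributions from farther down. The 50% point marks when roughly half of that weighted volume has depolarized, which need not be when the surface does.

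Would this offset cancel between matched sites? The mouse left ventricular wall is a millimeter or more thick, so its signal comes mainly from the outer wall. The right wall is only a few tenths of a millimeter thick, so its signal can include the endocardium and even the septum behind it. During left ventricular pacing, these layers may activate at quite different times. At a transmural velocity near 0.3 mm/ms, 0.5 mm corresponds to about 1.7 ms, and a separately activated septum could shift the midpoint in either direction. The possible bias is thus comparable to the claimed effect.

Eight concordant hearts would not exclude it, because all share this anatomy, and depth averaging itself smooths maps. Pulmonary hypertension is also expected to thicken the right wall, changing the bias in the very comparison this baseline will serve.

The delay may be real, but these data alone would justify only saying that the right ventricular optical upstroke reaches half amplitude 2 ms later. Before accepting the sentence about epicardium, I would require confirmation at the matched sites with unipolar surface electrograms, timed at their steepest negative slope.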